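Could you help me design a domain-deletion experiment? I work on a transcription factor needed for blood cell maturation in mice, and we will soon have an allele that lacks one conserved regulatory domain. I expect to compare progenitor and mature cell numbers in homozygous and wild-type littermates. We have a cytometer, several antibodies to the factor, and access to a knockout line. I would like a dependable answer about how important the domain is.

Above all, find out whether the deletion raises the protein's level, and if it does, phenotype it over your knockout allele too. Otherwise you may be changing domain and dose together. In mouse pro-B cells, Pax5 deletions removing CRD1 double or triple the protein in homozygotes. Over a null, they give a more normal level and a worse defect. This is known for two overlapping Pax5 deletions, so for your factor it is something to check.

1. Stain stage-matched Δ/Δ and +/+ cells from several littermates together for intracellular flow cytometry. Choose an antibody against a retained region, subtract the background of non-expressing cells, and normalise to +/+.
2. If protein is unchanged, keep your original design. If it is about doubled or higher, continue below. For a smaller rise, continue if the size of the defect matters, as it seems to for you.
3. Breed Δ/+ to +/− for a quarter each of Δ/−, +/−, Δ/+ and +/+. Intercross Δ/+ for homozygotes.
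4. Measure protein and count your populations in age-matched Δ/−, Δ/Δ, +/− and +/+ mice side by side, using markers that the mutants still express.
5. Report each mutant dose with its protein level.

Is this certain to reveal the domain's true contribution? No. The stain detects a mismatch in dose, without showing its cause or whether the surplus helps. Compensation by extra protein is the likely reading for Pax5, but one copy may also be too little when expression begins, making Δ/− look unduly severe. Neither adequate staining in survivors nor a normal +/− control excludes that for a weakened protein.

What you gain is knowing which conclusions withstand a change in dose. Stain first, add the cross if the level calls for it, and trust the findings both doses share, describing the rest as dose-dependent.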